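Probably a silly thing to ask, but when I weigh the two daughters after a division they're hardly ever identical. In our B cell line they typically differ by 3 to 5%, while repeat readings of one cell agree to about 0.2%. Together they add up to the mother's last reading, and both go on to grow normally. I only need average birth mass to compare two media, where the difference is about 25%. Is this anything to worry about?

No, there's nothing to worry about. Cells rarely divide exactly in half, and a 3 to 5% difference between sisters is ordinary biology. Your 0.2% repeatability shows that the difference is real, while the matching total and normal growth show that you're measuring healthy divisions properly.

The asymmetry also cancels out of your average, because whatever one daughter gains, the other loses. Take the mean of each pair, or half the mother's last reading if you miss a daughter, and count each division as one observation. Then compare the media across about three independent cultures each, which should show a 25% difference clearly.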